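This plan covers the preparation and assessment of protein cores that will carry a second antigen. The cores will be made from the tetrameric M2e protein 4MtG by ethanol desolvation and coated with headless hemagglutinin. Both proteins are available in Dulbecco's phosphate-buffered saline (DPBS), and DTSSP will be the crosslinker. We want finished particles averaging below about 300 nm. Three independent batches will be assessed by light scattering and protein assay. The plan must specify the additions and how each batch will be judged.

DTSSP will be kept out of the vessel until the cores have formed and been transferred to buffer. Adding it with the ethanol might seem to secure small cores for coating, but 4MtG particles grow larger as the dose present during desolvation rises. They form smaller without it. Changing the ratio of ethanol to protein solution has only a weak effect, so we will hold that ratio constant.

Each batch will be prepared as follows.

1. Place 1.2 mL of 4MtG, at 3.2 mg/mL in DPBS, in a vial stirred at 600 rpm at room temperature.
2. Deliver 4.8 mL of absolute ethanol at 1 mL/min.
3. Collect the cores at 15,000 × g for 15 minutes at room temperature.
4. Sonicate the pellet into 1 mL of DPBS containing headless hemagglutinin at about 3 mg/mL.
5. Bring DTSSP to 5 mM and stir at 4 °C for one hour.
6. Stop the reaction with 30 mM Tris-HCl, pH 7.4, for 15 minutes.
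7. Centrifuge at 20,000 × g for 30 minutes at 4 °C, and sonicate the pellet into 1 mL of DPBS.

Sonication settings will be identical across batches. We expect average diameters of roughly 200 nm and will report each batch's value, together with the mean and spread of the three.

Unfixed cores might partly dissolve on resuspension, so protein recovery will accompany every diameter. It will be calculated as the protein mass in the final suspension divided by the total mass supplied. Since that total includes coating protein, we will also run a reducing gel with standards of both proteins to estimate how much of each is retained.

Batches that average below 300 nm and contain enough of both antigens for the planned work will be accepted.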